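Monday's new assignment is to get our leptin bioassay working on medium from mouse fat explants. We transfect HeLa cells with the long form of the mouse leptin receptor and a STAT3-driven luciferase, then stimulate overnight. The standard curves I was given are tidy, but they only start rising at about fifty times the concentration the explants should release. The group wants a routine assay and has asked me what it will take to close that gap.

The natural first move is a grid of receptor and reporter plasmid doses, followed by an amplifier when that disappoints. But every well in that grid would still mix barely transfected cells with overloaded ones. That unevenness is the suspected reason why transient sensors can look over a hundred times less sensitive than their stable versions. A failed grid would not tell me the design is inadequate.

My time is better spent integrating the receptor. I'll clone it into a Sleeping Beauty vector with a constitutive promoter and put the reporter in a second vector with a different marker. After delivering both with transposase, I'll select for roughly ten days at drug doses that kill untransfected HeLa cells.

Then I'll run full triplicate leptin curves on the surviving pool, fresh transients and receptor-free cells, with identical medium and timing. Repeated EC50 fits will show whether this receptor benefits, which matters because the effect is not established across receptors.

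If explant-level leptin in explant medium gives graded readings more than three standard deviations above the vehicle mean, the circuit is sufficient. If it is borderline, I'll screen a few dozen clones before considering amplification.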